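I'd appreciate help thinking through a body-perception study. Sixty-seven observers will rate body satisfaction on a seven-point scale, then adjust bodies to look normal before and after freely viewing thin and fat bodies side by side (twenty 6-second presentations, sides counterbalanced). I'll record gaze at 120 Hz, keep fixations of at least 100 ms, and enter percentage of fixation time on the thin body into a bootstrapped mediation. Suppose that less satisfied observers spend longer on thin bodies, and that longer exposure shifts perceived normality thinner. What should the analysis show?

One thing you might wonder is whether a few long looks could dominate percentage fixation time, giving a different answer from fixation counts. For that to mislead you, long looks would have to add little visual exposure, yet adaptation builds with viewing duration, so they are exactly what your mediator should capture. Each trial is also capped at six seconds, only a twentieth of the total, and counts and durations usually agree closely in free viewing. I would keep time as your measure.

Under your assumptions, the analysis should show an indirect effect of satisfaction on the shift in perceived normality through gaze. If higher scores mean greater satisfaction and change is post minus pre in body size, the path from satisfaction to thin-body viewing will be negative. The path from viewing to change, controlling for satisfaction, will also be negative. Their product will be positive, with a bootstrap interval excluding zero if both paths are moderately strong, which 67 observers would require. The direct effect should be near zero if gaze is the only route, and the total effect need not be significant. In words, less satisfied observers look longer at thin bodies and so shift their norm further towards thinness.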